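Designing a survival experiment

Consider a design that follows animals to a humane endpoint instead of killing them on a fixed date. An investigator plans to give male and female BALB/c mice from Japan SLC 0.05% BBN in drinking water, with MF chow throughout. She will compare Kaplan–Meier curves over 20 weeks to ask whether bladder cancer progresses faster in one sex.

These curves would compare different diseases. The males develop bladder tumors, whereas the females predominantly develop invasive carcinoma of the ureter or renal pelvis. Females die sooner, in all likelihood because of those cancers, although toxicity or noncancerous blockage could contribute. Their shorter survival therefore cannot be read as faster bladder cancer.

Pair every endpoint, including spontaneous death, with sections of the bladder, both pelves and both ureters in their entirety. Report incidence by site, with lower and upper bounds that count unexamined animals as unaffected and then affected. Keep one documented diet for both sexes. To suppress upper tract cancer in the females, feed purified AIN-93G without added alanine from one week before exposure. Bladder cancer then develops in almost half of them.

Is that remedy certain to work here? No. It reduces upper tract cancer to about zero at 17 weeks, but protection through week 20 has not been established, and its mechanism is unknown. The investigator should pilot the diet for the full duration, monitoring weight and drinking, and proceed with the bladder comparison only if the upper tracts remain clear.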